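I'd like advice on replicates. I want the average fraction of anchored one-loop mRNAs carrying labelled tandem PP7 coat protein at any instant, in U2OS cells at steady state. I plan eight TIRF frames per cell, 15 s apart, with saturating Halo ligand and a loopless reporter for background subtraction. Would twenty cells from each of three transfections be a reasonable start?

Chance overlap is the obvious worry, but your loopless reporter accounts for it.

Widely spaced observations can also miss short-lived events, as when small clots in a rat's brain are cleared before next-day sampling. PP7 visits last only about 3.6 s, so your frames will certainly miss many. That would matter if you were timing visits or asking whether an mRNA ever binds.

You want average occupancy, however. A loop that is occupied a fifth of the time has a one-in-five chance of being caught occupied, however quickly its occupants change. Keep your interval, average the frames within each cell, and subtract background. Twenty cells is a sensible start, with the three transfections as your independent replicates.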